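Scrubbing is meant to rid brain scans of corrupted frames. Those include the largest head movements, so motion averaged over the surviving frames understates how much a person moved, and makes the data look cleaner than they are.

Dissection can be similarly selective. Crabs store one molting hormone in small regions of an organ that becomes fragile at the molt. Leaving those regions behind mimics hormone release. In each case, preparation creates an apparent absence.

**Worked case.**

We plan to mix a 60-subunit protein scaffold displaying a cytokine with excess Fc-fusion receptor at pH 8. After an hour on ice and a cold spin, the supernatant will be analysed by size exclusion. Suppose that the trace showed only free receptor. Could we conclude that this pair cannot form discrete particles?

We could not, since the trace describes only what survived a selection, and selections can remove the target preferentially. The pellet corresponds to the missing frames or tissue, and discarding it might condemn a workable pair.

BAFF 60-mer with excess atacicept gives just this result. It precipitates almost completely on ice, for unknown reasons, but redissolves into intact, coated particles at room temperature. Whether our scaffold does so needs testing. Keep the pellet and warm it in the same buffer. If it clears, run size exclusion at room temperature, and compare micrographs of the early peak with bare scaffold. Single, enlarged particles would rule out irreversible crosslinking.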